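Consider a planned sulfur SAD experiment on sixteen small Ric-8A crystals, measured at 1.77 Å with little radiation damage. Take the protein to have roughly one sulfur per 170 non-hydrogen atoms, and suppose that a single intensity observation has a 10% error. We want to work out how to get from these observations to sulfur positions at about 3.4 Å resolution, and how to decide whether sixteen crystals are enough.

Begin with the size of the signal. The relative Bijvoet amplitude difference is approximately √(2N_S/N) × f″/Z, where N_S/N is the sulfur fraction, f″ is about 0.7 electrons and Z is about 6.7. This gives √(2/170) × 0.7/6.7, or roughly 1%, which means roughly 2% in intensity.

Next consider the noise. With n independent observations of each mate, the difference has an error of 10% × √(2/n). That is about 4.5% for n = 10 and 1% for n = 200. A sound crystal can therefore show no signal alone while contributing to the total.

This averaging assumes that scaling and merging preserve a 2% difference, and they need not. With Ric-8A, mostly default AIMLESS leaves an anomalous correlation near zero and almost no correct sites. From identical observations, phenix.scale_and_merge gives a strong correlation and about nine-tenths of the sites. Local scaling might be responsible, as might weighting or outlier rejection. Whichever it is, a blank AIMLESS result cannot show that the crystals lack signal.

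The procedure follows.

1. Put all sixteen unmerged sets through phenix.scale_and_merge. For very unequal sweeps, reduce minimum_datafile_fraction from 0.30 to 0.05.
2. Retain the weak sets unless a subset is clearly superior.
3. Truncate where d″/σ reaches about 1.3–1.4, and run SHELXC/D for up to 10,000 trials.
4. Find a separate high group on the CCall versus CCweak plot, and confirm it by density modification. If good signal gives no sites, try another search, such as PRASA.

The formula supplies no pass mark. Multiplicity around 250 or more, with Friedel mates separate, and I/σ above about 125 in Phenix are only guides, since crystal quality may count as much as repetition. Judge the sixteen crystals by the Phenix merge, and if it is weak, add long, low-dose helical sweeps from the best ones.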